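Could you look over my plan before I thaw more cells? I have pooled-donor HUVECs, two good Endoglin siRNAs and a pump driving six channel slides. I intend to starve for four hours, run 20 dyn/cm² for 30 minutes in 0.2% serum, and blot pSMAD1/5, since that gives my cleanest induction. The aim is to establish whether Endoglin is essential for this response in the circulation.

Build the experiment around 20% serum with no starvation, for static slides too. Your current medium leaves BMP9/10 so scarce that Endoglin's help in capturing them will look essential. Keep it only as a comparison.

Harvest at both 30 minutes and 24 hours under low and high shear, judging each siRNA against its matched control. In rich medium, the early defect should vanish and knockdown should later increase pSMAD1/5, which your plan would miss. Reserve "essential" for a defect that remains there. Actual vessels would still need checking.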